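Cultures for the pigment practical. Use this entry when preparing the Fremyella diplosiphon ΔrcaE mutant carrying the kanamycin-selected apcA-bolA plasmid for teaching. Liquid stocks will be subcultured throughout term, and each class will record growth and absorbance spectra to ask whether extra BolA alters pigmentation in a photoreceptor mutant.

1. Add kanamycin to 6 µg/ml, which supports both growth and overexpression in this mutant. Standard doses lyse it.
2. Resist raising the dose when a flask looks vigorous. At around 20 µg/ml, this strain can start well and break down a few subcultures later.
3. Centrifuge a sample whenever you split the stock. Blue or pink liquid above the pellet signals phycobiliproteins escaping from lysed cells.
4. Immunoblot beside empty-vector cells, because growth alone doesn't demonstrate extra BolA.
5. Give the class intact, overexpressing cultures maintained at 6 µg/ml.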